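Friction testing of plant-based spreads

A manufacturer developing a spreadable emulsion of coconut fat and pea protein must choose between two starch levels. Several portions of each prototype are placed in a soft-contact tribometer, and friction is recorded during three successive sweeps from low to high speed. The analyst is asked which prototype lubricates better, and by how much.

An emulsion can be changed by the act of measuring it. Sliding apparently causes droplets to coalesce, depositing a fat layer that makes subsequent sweeps more slippery. One recipe may resist this while another yields readily. Consequently, neither an overall mean nor a pair of closely matching late sweeps reliably describes the original products.

Construct the representative Stribeck curve from initial sweeps alone. Use an untouched portion for every replicate, standardise its handling and resting time, and allow no preliminary sliding. Calculate the mean friction coefficient and standard deviation across portions at each speed. Compare prototypes at the boundary peak and at preselected speeds within 2–200 mm/s, the range proposed for eating. A large difference confined to low speeds may not be perceptible.

The remaining sweeps describe resistance to shear. Average them by sweep number, and divide each portion's first-to-third fall in peak friction by its first peak value.

No standard correction exists, and the mechanism is inferred largely from model cheese spreads. For plant-based products, test it by imaging droplets before and after sliding.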